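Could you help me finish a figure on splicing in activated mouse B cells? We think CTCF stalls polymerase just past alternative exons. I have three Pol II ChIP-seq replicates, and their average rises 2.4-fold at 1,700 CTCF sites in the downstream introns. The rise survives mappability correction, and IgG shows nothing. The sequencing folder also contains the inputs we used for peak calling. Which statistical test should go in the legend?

Test whether ChIP reads per input read are higher at those sites than at controls. Sheared chromatin can show a rise as large as yours without any antibody. Mappability correction leaves it intact, and sparse IgG can miss it.

1. Verify that the inputs match your cells, protocol and approximate depth. Deduplicate every replicate, pool, and count read midpoints.
2. Choose an unbound control in each site's transcript, equally far downstream of an exon.
3. Plot binned ChIP and input totals for CTCF sites (Ct, It) and controls (Cc, Ic).
4. Compute R = (Ct/It)/(Cc/Ic), and apply Fisher's exact test to those four counts per bin. Repeatedly shuffle site labels, keeping ChIP and input together, and lower the cutoff if clearly over 1% of bins reach P < 0.01.
5. Confirm that transcription start sites stay enriched after division.

If R is about one, the legend should say "no detectable enrichment beyond input," although a few exons could still have pauses. If it is higher, see whether falling input is responsible. Highly expressed genes can also exceed input artifactually, so require a matching sense-strand GRO-seq peak before writing "stalls."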